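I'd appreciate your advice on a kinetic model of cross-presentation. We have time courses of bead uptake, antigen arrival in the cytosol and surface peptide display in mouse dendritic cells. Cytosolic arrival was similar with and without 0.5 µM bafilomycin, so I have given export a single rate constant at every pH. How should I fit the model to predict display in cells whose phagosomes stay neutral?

Your prediction depends on export continuing at neutral pH, which you may never have tested. Bafilomycin-treated phagosomes can still acidify slightly. If that suffices for export, your model could fit both curves and yet predict display where little occurs. This does not happen in every lab's hands, so check before fitting.

1. Record the fluorescence of internalised, matched pHrodo beads over your full time course. Look for a rise from the starting value in inhibited cells. For model input, convert fluorescence to pH using ionophores and buffers of known pH.
2. Collect parallel export curves with vehicle, bafilomycin and ammonium chloride. Maintain the smallest base concentration that prevents the rise, and test for reporter interference.
3. Vary antigen per bead at fixed total protein, using single-bead cells, to see how your readout tracks the amount available.
4. Keep one constant if export is unchanged under both treatments with neutrality confirmed, allowing for assay sensitivity. If only the base stops export, present predictions with and without a mild acid requirement, because its trafficking effects offer another explanation.

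Until then, assume only that export can proceed without strong acidification, and do not assign a pH threshold.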